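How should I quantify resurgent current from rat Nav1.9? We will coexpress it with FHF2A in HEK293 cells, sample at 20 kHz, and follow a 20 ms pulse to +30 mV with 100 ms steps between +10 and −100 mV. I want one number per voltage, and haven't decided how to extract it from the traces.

You want the size of one process from a recording that sums several. Any summary of the whole will tend to award the others' contributions to your target. Microbiologists risk this when they assay extracted magnetic particles by total iron: unbroken bacteria come through the washes and probably add iron that gets counted as product.

In your traces, the likely extra is a current that grows for tens of milliseconds and doesn't decay. Human Nav1.9 shows it without any FHF, probably as window current. If rat does too, an overall maximum or integral could exaggerate resurgence or invent it.

The human channel's FHF-mediated resurgence is much faster, peaking at about 2 ms. Check yours with FHF-free cells and some 1 s repolarizations, which should distinguish a brief, FHF-dependent hump from a shared plateau. Then fix a window from the end of the control tails, provisionally 4 ms, to before the slow rise. Your number is 100 times the largest leak-subtracted inward current there, divided by the peak transient current. Plot the plateau separately, and don't take it off the early value.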